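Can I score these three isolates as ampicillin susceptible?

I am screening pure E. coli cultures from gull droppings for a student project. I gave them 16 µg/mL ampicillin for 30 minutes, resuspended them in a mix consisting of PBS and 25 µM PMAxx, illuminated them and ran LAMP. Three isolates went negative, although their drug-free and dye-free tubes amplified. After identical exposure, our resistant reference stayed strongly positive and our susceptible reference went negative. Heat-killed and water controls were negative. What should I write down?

The usual reading is that lost signal means susceptibility, and its weakness is that PMAxx measures permeability, which can rise without death. That matters particularly when Gram-negative enhancer follows ampicillin, since even resistant cells may then go negative while live and heat-killed controls pass.

Your mix contains only PBS and dye, so that interaction is absent. Your exposed resistant reference also kept its signal. Go ahead and record all three as "presumptively ampicillin susceptible."

Beside each call, note that the drug-free tube amplified, showing that untreated cells excluded dye, and that the dye-free tube amplified, showing that the target was detectable. Add the drug concentration, exposure time, dye recipe and reference results. You have no reason to repeat this run or change the mix.

Keep both exposed references in future batches. The word "presumptively" reflects the limited validation of this rapid assay, which can miscall individual isolates even with good controls. Use broth microdilution if your report needs definitive categories, and establish conditions afresh if you add another antibiotic.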